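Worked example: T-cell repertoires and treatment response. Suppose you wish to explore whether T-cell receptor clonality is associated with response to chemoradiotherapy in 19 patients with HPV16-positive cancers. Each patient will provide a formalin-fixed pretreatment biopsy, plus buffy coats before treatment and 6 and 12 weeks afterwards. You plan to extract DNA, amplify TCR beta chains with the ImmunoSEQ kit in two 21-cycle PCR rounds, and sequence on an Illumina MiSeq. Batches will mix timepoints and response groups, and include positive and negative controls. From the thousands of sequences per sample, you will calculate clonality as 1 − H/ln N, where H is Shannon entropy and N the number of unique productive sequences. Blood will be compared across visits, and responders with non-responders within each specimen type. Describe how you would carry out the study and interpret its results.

The denominator depends on N, which will vary between visits, especially as chemoradiotherapy depletes lymphocytes. Could recovering fewer clonotypes imitate or hide an expansion? Take a rough model in which ten equal clones make up 20% of T cells and every other sequence appears once. Sampling 10,000 cells gives a clonality of about 0.09, and sampling 5,000 gives about 0.08, because H and ln N fall together. Expanding those clones to 40% raises it to about 0.2. Recovery would matter if samples yielded only tens or hundreds of sequences, but with thousands, its effect is small beside a substantial expansion. The score can be used as planned.

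Extract the DNA, amplify from consistent inputs within each specimen type, and sequence the mixed batches. Check the controls, retain productive rearrangements, and calculate clonality for each sample. Compare blood across the three visits with a Friedman test, followed by paired Wilcoxon tests. Use Mann–Whitney tests to compare responders with non-responders for biopsy clonality, baseline blood clonality and change from baseline, reporting effect sizes and adjusting for multiple comparisons.

Values near zero indicate an even repertoire, and a rise means that fewer clones have become more dominant. Higher biopsy clonality in responders would associate a more focused pretreatment infiltrate with response. With 19 patients, treat a difference as an exploratory association, and a null result as leaving modest effects open.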